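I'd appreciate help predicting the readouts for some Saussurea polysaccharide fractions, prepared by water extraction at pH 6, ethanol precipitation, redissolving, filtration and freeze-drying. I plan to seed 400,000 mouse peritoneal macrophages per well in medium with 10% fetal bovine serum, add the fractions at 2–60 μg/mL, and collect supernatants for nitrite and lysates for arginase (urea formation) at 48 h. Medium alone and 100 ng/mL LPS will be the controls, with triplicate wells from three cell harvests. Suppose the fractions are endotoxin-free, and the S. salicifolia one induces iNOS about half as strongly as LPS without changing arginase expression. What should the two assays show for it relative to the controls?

Your two assays measure different things: nitrite accumulates over 48 hours, whereas urea formation reports the enzyme present at harvest. That matters because iNOS competes with arginase for arginine and releases hydroxyarginine, an arginase inhibitor. Both could lower urea production in living cells, but washing, lysis and assay with excess arginine should largely remove these effects.

Carryover is the other thing I would consider. Serum contains urea and some arginase, and sugars can give colour in the hot acid used to detect urea. Washing the monolayers should leave too little of either to matter. Plant nitrate or nitrite should mostly stay in the ethanol supernatant, and at 60 μg/mL or less, any residue or pigment is unlikely to rival several micromolar cell-derived nitrite.

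I would therefore expect the S. salicifolia fraction to raise nitrite clearly above medium alone, to roughly half the LPS increment at the dose giving half the induction, with less at lower doses. The ratio need not be exact, since nitrite also depends on timing and substrate supply. Arginase activity per unit protein should stay near the medium control. LPS can itself change arginase, often raising it by 48 hours, so judge "unchanged" against medium.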